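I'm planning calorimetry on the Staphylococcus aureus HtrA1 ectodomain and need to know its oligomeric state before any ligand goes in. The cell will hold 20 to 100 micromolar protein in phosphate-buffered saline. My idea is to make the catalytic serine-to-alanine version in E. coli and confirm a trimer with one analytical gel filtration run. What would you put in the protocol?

I would add wild-type HtrA1 and drop the expectation of a trimer. This ectodomain can be purified without inactivation and elutes as a monomer, although it might associate in another buffer or at higher concentration.

A mutant run alone cannot show whether the mutation affects assembly. In the pneumococcal ectodomain it does: the wild type is a monomer, while S234A also forms a hexamer with nothing added. We can't yet say whether that carries over to HtrA1, so test your pair directly.

Check that both preparations are undegraded and that the wild type is active. Equilibrate a calibrated column in your calorimetry buffer, and inject equal volumes of each at 20, 50 and 100 micromolar. Include a higher matched load, because the column dilutes the sample. Rerun collected peaks to look for exchange, and use light scattering wherever the mass is unclear.

Matching profiles let you use the mutant for assembly measurements in that buffer and range. Otherwise, base your ligand-free state on the wild type.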